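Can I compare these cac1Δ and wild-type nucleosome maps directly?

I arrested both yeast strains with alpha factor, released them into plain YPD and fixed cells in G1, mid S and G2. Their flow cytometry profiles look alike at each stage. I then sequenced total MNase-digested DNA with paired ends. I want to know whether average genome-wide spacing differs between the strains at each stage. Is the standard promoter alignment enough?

Yes, the standard analysis fits your question. Synchronized cac1Δ comparisons can go wrong when cells are released into EdU to tag new DNA, since a dose acceptable to wild type can set off the mutant's checkpoint and hold up replication. Heavy-to-light density labelling gets around that. Your cells went into plain YPD, so there was no analogue to cause the stress, and you have no reason to repeat the experiment with isotopes.

First check that the samples were digested to a similar extent. Align mononucleosome midpoints on each gene's +1 nucleosome, average across genes and locate the successive peaks. Plot peak position against nucleosome number, and take the slope as the spacing. Compare strains within each stage, using biological replicates to judge the uncertainty, and see whether dinucleosome lengths shift in the same direction.

Report the result as bulk spacing. Your mid-S samples mix replicated and unreplicated chromatin, so any change confined to new DNA will be diluted, but they do measure the genome-wide average you asked about.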